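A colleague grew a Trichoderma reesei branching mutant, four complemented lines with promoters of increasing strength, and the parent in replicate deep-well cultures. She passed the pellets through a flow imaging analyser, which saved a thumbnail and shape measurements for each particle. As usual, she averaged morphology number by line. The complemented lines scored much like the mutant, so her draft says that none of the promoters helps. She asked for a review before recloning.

The draft's conclusion is premature. This score behaves like (solidity/aspect ratio)^1.5 on any imaging instrument. Scattered patches of restored hyphae can roughen a pellet enough to cancel its gain in roundness. She should rank the promoters by how closely diameter, aspect ratio and the share of fungal area in pellets each approach the parent, with wells as replicates. Where solidity drops, she should open the thumbnails and look for healthy filaments, torn edges or tracing errors, since patchy recovery cannot be assumed in this fungus. Larger, rounder pellets with healthy tufts would indicate partial rescue.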